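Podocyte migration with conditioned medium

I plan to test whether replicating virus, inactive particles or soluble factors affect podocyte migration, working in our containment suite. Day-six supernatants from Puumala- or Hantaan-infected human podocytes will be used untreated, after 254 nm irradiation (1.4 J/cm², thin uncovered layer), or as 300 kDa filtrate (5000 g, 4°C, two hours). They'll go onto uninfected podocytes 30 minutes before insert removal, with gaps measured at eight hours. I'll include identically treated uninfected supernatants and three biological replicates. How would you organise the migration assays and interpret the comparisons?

The obvious reading is that untreated supernatant contains infectious virus and soluble factors, irradiated supernatant contains inactive particles and soluble factors, and filtrate contains only the smaller soluble material.

That reading would fail if substantial infectious virus survived either treatment, but this is unlikely. A dose of 1.4 J/cm² is roughly tens of times what is normally needed to reduce an enveloped RNA virus by several logs, and the thin, uncovered layer limits shielding. Hantavirus particles are roughly 100 nm across, several times wider than the pores of an intact 300 kDa membrane. Moreover, a rare survivor could not spread through the monolayer in eight hours, so it could not measurably alter gap closure. Keep the material in containment and follow your usual inactivation validation.

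Split each harvest three ways and run all fractions together, beside their identically treated uninfected supernatants. Use equally confluent podocytes, the same medium proportion and replicate inserts. Image the same fields at insert removal and at eight hours, measure the cell-free area blind, and express closure relative to the matching uninfected control. Analyse the three biological replicates as the independent units, comparing effect sizes directly between treatments.

If all three preparations slow closure similarly, soluble factors passing the filter are sufficient, whether host mediators or free viral protein. If untreated and irradiated supernatants slow it but filtrate does not, the activity lies in particles or other retained material, such as vesicles, and does not require replication. If only untreated supernatant works, infectious virus or another retained, UV-sensitive component is needed. If none works, there is no detectable effect within eight hours.

The planned comparison holds, and you can interpret slowing by the irradiated or filtered supernatants as an effect that does not require infection of the recipient cells.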